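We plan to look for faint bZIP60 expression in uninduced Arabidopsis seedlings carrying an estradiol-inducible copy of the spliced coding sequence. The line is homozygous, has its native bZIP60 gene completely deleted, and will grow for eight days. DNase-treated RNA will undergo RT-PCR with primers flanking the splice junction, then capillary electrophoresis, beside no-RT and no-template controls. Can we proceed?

Transgene DNA is the obvious worry, but DNase treatment and the no-RT control already address it.

A subtler concern is that a faint species will be identified only after a reaction that might create it. Chemists meet this when hydrochloric acid, meant to remove a protecting group, also swaps chlorine for bromine on an electron-rich ring. Such conversions need a susceptible starting molecule. For bZIP60, that is unspliced template, which yields a small spliced-size PCR peak, probably through its double hairpin. Faint signals from ordinary plants therefore need a genomic DNA background subtracted.

These seedlings, however, have no unspliced template. The native gene is gone, and the transgene already lacks the intron. Run the plan as written, without background subtraction. If the controls are clean, read a reproducible spliced-size peak as leaky expression of the transgene.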